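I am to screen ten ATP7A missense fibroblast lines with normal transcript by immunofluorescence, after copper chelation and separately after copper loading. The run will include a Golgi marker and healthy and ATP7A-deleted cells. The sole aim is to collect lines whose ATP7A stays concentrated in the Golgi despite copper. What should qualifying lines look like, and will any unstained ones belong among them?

Nonspecific staining is the obvious concern, but the deleted cells will expose it.

I also notice that I'll be rejecting samples for lacking a signal, which misleads when detection requires more than the property sought. In fly ovaries, a fluorescent reporter misses some cells undergoing gene silencing, probably because glowing takes more driver activity than silencing does. Likewise, endogenous ATP7A must be concentrated to be seen, so a normal amount can look like none when dispersed.

That may well happen here. But concentration is exactly what I'm selecting for, and neither dispersed nor degraded protein qualifies. Telling them apart couldn't change my list.

I'll stain as planned. Healthy cells should lose their Golgi signal with copper, qualifying lines should keep it, and unstained lines stay out of the collection.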